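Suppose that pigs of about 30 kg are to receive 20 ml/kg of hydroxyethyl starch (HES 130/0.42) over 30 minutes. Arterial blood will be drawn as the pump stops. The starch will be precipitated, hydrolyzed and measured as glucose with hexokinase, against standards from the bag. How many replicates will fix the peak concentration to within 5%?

A selective detector is being calibrated on one form of a substance and applied to material that may have changed. Whatever it cannot recognize goes uncounted, in every replicate alike. Contaminant lists in DNA surveys fail similarly: compiled mainly from bacteria, they let contaminating archaea pass.

Here the enzyme recognizes only glucose without hydroxyethyl groups. Circulating starch becomes poorer in such units, probably because lightly substituted material is cleaved and cleared first. Replication would therefore tighten the interval around a peak that is too low.

Prompt sampling is no protection, because in pigs most of the rise in substitution is over when a 30-minute infusion ends. Expect a total-glucose assay to read roughly 15–30% above the enzymatic one from then through four hours. Measure the hydrolysates with o-toluidine, which detects both kinds of unit, against identically processed infusate standards. Report that value as the peak, and choose the number of replicates from that assay's scatter.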